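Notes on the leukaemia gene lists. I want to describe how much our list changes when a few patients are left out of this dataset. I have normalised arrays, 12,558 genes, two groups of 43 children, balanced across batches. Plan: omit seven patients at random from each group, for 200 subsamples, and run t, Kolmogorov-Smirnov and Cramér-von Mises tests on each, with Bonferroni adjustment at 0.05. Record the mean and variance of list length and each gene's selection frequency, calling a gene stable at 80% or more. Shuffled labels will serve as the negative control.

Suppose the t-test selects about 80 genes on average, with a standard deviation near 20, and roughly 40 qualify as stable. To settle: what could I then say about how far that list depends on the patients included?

Let's first ask whether 200 draws are enough, given the enormous number possible. Precision depends on how many random draws we take, however small a fraction they are. With a standard deviation of 20, our mean list length has a simulation error of about 1.4 genes, and the standard deviation itself roughly one or two. A selection frequency of 80% has a standard error near three percentage points. A few borderline genes could switch category, but the overall picture would hold.

Next, our subsamples overlap heavily, since each keeps 36 of 43 children per group. They will agree more than independent cohorts would, which would matter if we were predicting replication. We are asking what happens when a few patients leave this dataset, so that overlap belongs in the calculation. Likewise, the smaller groups lose some power at a Bonferroni threshold near four in a million, but that is part of the effect of omitting patients. Reporting the full-data list alongside will show the shrinkage.

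We can therefore say that the t-test list depends appreciably on who is included. Omitting about 16% of the children gives lists averaging 80 genes, with a standard deviation of a quarter of that length. About 40 genes appear in at least four runs out of five, contributing 32 to 40 entries to an average list. The remaining half or slightly more comes from a changing pool of genes, which need not be false positives. That describes a stable core and a sensitive margin within these 86 children, at this threshold.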